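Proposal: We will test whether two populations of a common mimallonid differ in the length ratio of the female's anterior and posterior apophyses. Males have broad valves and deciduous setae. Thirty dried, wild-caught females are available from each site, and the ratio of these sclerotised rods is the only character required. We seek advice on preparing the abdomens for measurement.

Review: Shrinkage in dried material is the obvious concern, but sclerotised rods keep their length well.

A subtler point is that exposing a structure can sweep away loose material nearby, which afterwards seems never to have existed. Female mimallonids may carry apparently male-derived setae in pouches, and extension can expel most of them. That may well happen in your wild-caught series. To bias a result, however, the lost material must contribute to the measurement. Apophyses are part of the female's own skeleton, and are the same length whether her pouches are full or empty.

Use the routine order. Macerate, brush clean, extend the segments while soft, and stain lightly. Then photograph each finished preparation once, with the rods lying level, and measure between the same landmarks in both populations.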